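It is tempting to reject an autophagy-stimulating drug when the marker LC3 falls. In cells with high basal activity, though, a working drug can speed the marker's destruction more than its formation. Blocking lysosomal digestion prevents the fall. A concentration reflects the balance of gain and loss, and cannot by itself report either.

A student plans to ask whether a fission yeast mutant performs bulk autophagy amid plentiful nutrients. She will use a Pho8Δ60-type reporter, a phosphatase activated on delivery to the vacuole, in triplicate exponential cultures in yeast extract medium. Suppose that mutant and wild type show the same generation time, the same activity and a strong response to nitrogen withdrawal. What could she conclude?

Her measurement is also a concentration standing in for a rate. When loss is fast, additional production barely lifts such a reading above background. The active phosphatase takes the place of LC3, but it need not be destroyed to decline, since each doubling halves the concentration of what was already there. Sharing that loss with wild type does not restore the gap between them, and starved cells soon stop multiplying, so they face an easier test. She could overlook real induction.

She should call the result inconclusive. In budding yeast, constitutive autophagy can escape Pho8Δ60 detection in YPD, probably through dilution, and emerge after four to eight hours in 200 mM hydroxyurea, with the nutrient-sensing kinase TORC1 still active. Fission yeast may behave similarly, but needs its own dose. She should find one that arrests division without inhibiting TORC1 or raising wild-type activity, then compare protein-normalized signals at four and eight hours before calling the mutant inactive.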